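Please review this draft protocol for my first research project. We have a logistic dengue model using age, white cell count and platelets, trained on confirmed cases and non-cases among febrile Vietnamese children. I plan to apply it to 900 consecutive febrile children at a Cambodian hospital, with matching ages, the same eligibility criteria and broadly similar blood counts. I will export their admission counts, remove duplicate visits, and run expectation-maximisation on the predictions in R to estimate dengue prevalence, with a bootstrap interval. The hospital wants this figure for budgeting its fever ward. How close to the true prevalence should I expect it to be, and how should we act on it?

Let us begin with what expectation-maximisation does here. It finds the mixture of Vietnamese-looking cases and Vietnamese-looking non-cases that best explains the Cambodian predictions. We therefore need age and blood counts to be distributed alike in both places within each group, with only the proportions changing.

Consecutive enrolment and removing duplicates deal with the obvious selection problems, and 900 children should keep sampling error to a few percentage points if the model discriminates well. With matching ages and eligibility, we can also reasonably expect dengue itself to look similar.

The non-cases are harder, because they are whatever else causes fever locally. Typhoid, scrub typhus, malaria and other viral infections can lower platelets or white cells, and their shares vary between hospitals and seasons. If they are commoner here, the algorithm can only explain those children by adding dengue. Broadly similar overall counts do not reassure us, since less dengue and more of its mimics would produce just that similarity.

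We can size the problem with a simplified threshold version. Suppose the model flags 80% of cases and 20% of non-cases in Vietnam, but 30% of non-cases in Cambodia. At a true prevalence of 10%, we would flag 35% of children. Correcting with the Vietnamese rates gives (35 − 20)/(80 − 20), or 25%. Using the full probabilities changes the arithmetic but leaves the same weakness, and fewer mimics would push us the other way. Our bootstrap would repeat the error in every resample, giving a tidy interval around the wrong value.

We cannot tell from these data whether that shift exists, but an error of ten points or more is plausible, which is too much risk for a budget. We should base the figure on laboratory confirmation in a random sample of eligible children spread across the year, using NS1 or PCR plus IgM for later presenters. About 200 children would give roughly ±6 points at 20% prevalence, and the hospital should budget across that interval.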